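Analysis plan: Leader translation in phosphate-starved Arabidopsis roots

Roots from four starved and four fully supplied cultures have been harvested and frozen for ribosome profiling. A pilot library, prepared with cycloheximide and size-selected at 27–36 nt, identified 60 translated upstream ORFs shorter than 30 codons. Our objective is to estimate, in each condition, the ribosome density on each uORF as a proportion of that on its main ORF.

Build the final libraries from 20–38 nt monosome fragments, and use combined short and long reads per codon for the primary ratio. The pilot window excludes vacant-A-site footprints of roughly 21–25 nt, which cycloheximide does not eliminate. Their possible enrichment near starts, at stops and in leaders means the pilot probably understates uORF occupancy, if only modestly. Support for the last two patterns comes from a single lab and results elsewhere vary, so we will test them in roots.

Size classes will be assigned from read ends at stop codons, where we expect common 5′ ends and 3′ ends about 8–12 nt apart. We will verify short-read periodicity and compare separately normalized positional profiles.

For each gene, raw counts will give the bias factor:

long-read fraction on the main ORF ÷ long-read fraction on the uORF.

Each condition will get its own factors, since stress can induce vacant-site pauses. Digestion will be titrated to preserve disomes, whose 50–75 nt fragments will be analyzed independently for queuing at uORF stops. Pilot ratios will be reported only with their size window.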